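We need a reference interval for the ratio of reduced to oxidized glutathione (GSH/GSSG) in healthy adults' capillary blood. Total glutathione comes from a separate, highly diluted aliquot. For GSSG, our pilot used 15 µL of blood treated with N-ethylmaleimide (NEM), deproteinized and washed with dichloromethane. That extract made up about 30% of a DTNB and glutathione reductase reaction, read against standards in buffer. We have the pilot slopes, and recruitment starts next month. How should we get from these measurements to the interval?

Fix the GSSG measurement first, because your pilot ratios are probably about twice the true values. At this loading, dichloromethane roughly halves the cycling rate, probably through dissolved solvent inhibiting the reductase. Your buffer standards and total glutathione aliquot escape that loss, so it does not cancel. Matched standards would remove the bias but leave a weak, noisy denominator. Use 1-octanol, which preserves about 95% of the rate. Chloroform and ethyl acetate cost even more than dichloromethane.

1. Dilute fresh blood tenfold at once in hypotonic buffer with 2–2.5 mM NEM. After two minutes, bring it to 1.5–2% trichloroacetic acid and centrifuge.
2. Mix 150 µL of supernatant vigorously with 750 µL of octanol for two minutes, spin at 10,000 × g for 30 seconds and remove the upper octanol layer. Do this three times, leaving under 1% of the NEM. You need not evaporate anything.
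3. Combine the aqueous phase with 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base, checking the pH on a mock extract.
4. Supply 0.15 mM each of DTNB and NADPH, then reductase at 0.2 U/mL final. Follow A412 for two minutes, with all solutions at the same temperature.
5. Calculate GSSG as (sample slope − blank slope) ÷ calibration slope, using identically processed standards, and correct for dilution.
6. With total glutathione in GSH equivalents, calculate the ratio as (total − 2 × GSSG) ÷ GSSG.
7. Take the 2.5th and 97.5th percentiles from at least 120 reference donors, with confidence limits.

The solvent figures rest on limited evidence, so compare a processed standard with one in plain buffer before recruiting. If it lags badly, test acid, then acid plus solvent, then both with NEM. Confirm linearity for each enzyme lot, and aim for a lowest standard at least three times as fast as the blank. Leave the pilot values out of the interval instead of rescaling them.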